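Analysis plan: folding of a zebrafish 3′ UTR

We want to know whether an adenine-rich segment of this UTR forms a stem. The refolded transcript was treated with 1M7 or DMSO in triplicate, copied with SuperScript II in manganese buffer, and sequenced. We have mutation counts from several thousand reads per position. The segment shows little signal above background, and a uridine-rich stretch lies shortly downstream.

We will normalize all four bases together. That choice would need reconsidering if NAI adducts had been read as mutations by TGIRT-III, because adenine can give the smallest increase with that combination and appear paired when it is free. Our libraries were made with 1M7 and SuperScript II in manganese, a protocol in which flexible adenines normally respond well. No special adenine correction is therefore planned.

We will retain positions with at least 1,000 reads in both treated and DMSO libraries and subtract the DMSO mutation rate from the treated rate. After confirming that replicates agree, we will apply one scale factor to the transcript and supply the reactivities, including those of adenines, to the folding program. Dropping adenines would discard most of the information about our segment.

Consistently low reactivity across the segment will count as evidence that it is constrained. If the model pairs it with the downstream uridines and those are also unreactive, we will report the stem as supported by probing.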